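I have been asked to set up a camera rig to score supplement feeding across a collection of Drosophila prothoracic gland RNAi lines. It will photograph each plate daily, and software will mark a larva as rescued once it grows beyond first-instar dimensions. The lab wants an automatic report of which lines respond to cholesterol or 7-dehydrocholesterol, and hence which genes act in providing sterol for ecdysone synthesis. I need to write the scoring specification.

I should make the software identify third instars and compare every sterol with ecdysone in the same line. That matters more than any camera setting. Larvae with a broadly weakened pathway mostly reach a small second instar on either sterol, and some do so on plain food. A first-instar size threshold could count them as rescued and wrongly flag supply genes.

My specification will have these steps:

1. I will mix each paste from 30 mg dry yeast, 57 µl water and 3 µl ethanol. The ethanol will be plain or carry 45 µg cholesterol, 200 µg 7-dehydrocholesterol or 100 µg ecdysone.
2. I will set up replicate humidified apple juice agar plates, each with 30 larvae, at 25°C. Every run will include control larvae and an npc1a knockdown, which cholesterol should rescue completely.
3. The rig will store stage and size separately on day 5. I will check its calls against mouth hooks and spiracles by eye, since size alone could confuse stages in stunted animals.
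4. If ecdysone rescue or the npc1a control fails, the report will withhold its interpretation until I have found the cause.
5. It will calculate (sterol − vehicle)/(ecdysone − vehicle) from L3 fractions and display the individual plates. Values near one indicate ecdysone-like rescue. No cutoff has been validated, so I will not program a pass mark.
6. Imaging of the cholesterol plates will continue, to show whether development proceeds normally.

The partial response is established for vvl and kni knockdowns with phm-Gal4, so I must check the patterns in our other lines. Because the doses differ, I also won't let the software infer a mechanism from a ranking of compounds.

The report will list gains in small L2 larvae as partial compensation, and nominate a supply gene only when cholesterol restores normal development.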